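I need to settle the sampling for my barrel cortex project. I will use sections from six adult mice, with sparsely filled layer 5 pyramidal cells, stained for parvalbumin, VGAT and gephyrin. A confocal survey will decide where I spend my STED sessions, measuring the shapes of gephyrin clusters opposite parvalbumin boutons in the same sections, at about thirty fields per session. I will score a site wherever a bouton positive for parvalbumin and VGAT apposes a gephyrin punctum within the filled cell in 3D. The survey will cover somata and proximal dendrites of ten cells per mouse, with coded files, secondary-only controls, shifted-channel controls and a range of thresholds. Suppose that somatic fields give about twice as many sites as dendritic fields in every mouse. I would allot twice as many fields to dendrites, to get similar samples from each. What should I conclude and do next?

Twice as many sites per somatic field need not mean denser innervation. A soma may simply put more membrane in the field than a dendrite does, and my counts would look the same either way. That would matter for a claim about synapse density, but I am only deciding where to point the STED, and either explanation gives me more clusters to measure per field.

The excess would mislead me if it consisted of false sites. Parvalbumin boutons crowd around somata, and confocal blur in depth could lend my filled cell a neighbour's punctum. However, I require both presynaptic markers and gephyrin within the fill in 3D, and the shifted channels will show roughly how much crowding alone produces. Somatic lipofuscin could mimic puncta in adult tissue, but it would appear in the secondary-only sections. A brighter somatic fill could swell the cell outline, in which case the ratio should drift across thresholds. Coded files and agreement across six mice make scoring bias or one odd preparation unlikely.

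Some confocal puncta will probably split into several clusters or prove unusable under STED, perhaps more often in one compartment. I cannot predict that fraction, but I will see it directly in the same sections, and a modest imbalance would only cost a little precision. My comparison of shapes rests on six animals however many clusters I collect.

Provided the planned controls are clean and the ratio holds across thresholds, I will conclude that somatic fields yield about twice as many candidate sites and go ahead unchanged. Each session gets about ten somatic and twenty dendritic fields, spread over the surveyed cells, with the same allocation for every mouse.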